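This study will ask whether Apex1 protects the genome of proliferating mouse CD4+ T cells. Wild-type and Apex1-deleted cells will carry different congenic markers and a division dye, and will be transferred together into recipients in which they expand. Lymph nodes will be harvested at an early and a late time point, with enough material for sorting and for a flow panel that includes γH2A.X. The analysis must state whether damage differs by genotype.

**Primary outcome.** Damage will be defined as abasic sites per million base pairs, measured with an aldehyde-reactive probe. Cells will first be sorted by genotype and by division number (0, 1–2 and more than 2). Knockout-minus-wild-type differences will be calculated within each recipient.

**Secondary outcome.** Apoptosis will be scored by annexin V and cleaved caspase-3.

**Rationale.** Normal proliferation produces strong γH2A.X staining in these cells. Apex1-deficient cells in lymph nodes show less of it while accumulating lesions, so an analysis that equated intensity with damage could wrongly find the deletion protective.

**Staining analysis.** Because findings are inconsistent across laboratories, the direction will be determined here. Live cells will be compared at both harvests, before and after matching for division and DNA content, with naive and activated wild-type controls. Equal or higher overall knockout staining will overturn the expected decrease. A decrease seen only before matching will be assigned mainly to cycling, and a persistent one will make reduced signaling more plausible.

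**Decision rule.** An excess of abasic sites in knockouts will be reported as increased damage, whichever way γH2A.X moves.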